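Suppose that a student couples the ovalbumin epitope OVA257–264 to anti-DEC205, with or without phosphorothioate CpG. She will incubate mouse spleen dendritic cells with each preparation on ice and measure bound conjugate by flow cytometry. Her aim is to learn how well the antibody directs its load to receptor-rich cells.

1. Where does the fluorescence come from? It combines binding through DEC205, through the peptide and, when present, through CpG. Ice prevents none of these.

2. How can she separate them? She compares bare antibody, conjugate and same-cargo isotype at 30 nM on receptor-rich and receptor-poor cells, adding excess unlabelled antibody, free peptide or non-stimulatory phosphorothioate oligonucleotide 15 minutes beforehand. With CpG attached, failed competition excludes nothing.

3. What should she build? A genetic antigen fusion or longer-peptide conjugate eliminates the peptide's contribution. Coupled CpG would still bind, so she should omit it for selective staining.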